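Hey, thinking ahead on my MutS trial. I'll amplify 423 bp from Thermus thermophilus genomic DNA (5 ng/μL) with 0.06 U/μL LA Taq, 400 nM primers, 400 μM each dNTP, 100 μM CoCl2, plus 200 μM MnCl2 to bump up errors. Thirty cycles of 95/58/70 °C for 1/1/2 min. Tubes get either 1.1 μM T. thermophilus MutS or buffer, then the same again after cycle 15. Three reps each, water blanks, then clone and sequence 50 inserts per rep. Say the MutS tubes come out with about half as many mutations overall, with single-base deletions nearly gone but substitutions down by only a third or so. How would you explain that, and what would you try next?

I'd start from what MutS binds. It grips single-base bulges well, while its affinity for mispairs varies, so it should hinder extension of slipped strands more consistently than strands carrying substitutions.

Ordinary PCR was built around heat-stable ingredients that leave the nucleotide pool balanced, and I wonder whether MutS qualifies. It can hydrolyse dATP, but would need to consume a good share of 400 μM to matter. Even then, imbalance should generally add errors. That could blunt the substitution benefit, but it hardly explains halved mutations and vanishing deletions. I also expect some MutS to die at 95 °C, though the top-up partly compensates, and inactivation would only shrink the effect.

So I'd read this as real error suppression, with MutS most likely blocking extension of error-bearing strands and favouring one-base loops. The remaining substitutions are probably weakly bound mispairs, or errors that escaped once and became invisible after being copied into matched duplexes.

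Next I'd sort the existing substitutions by type to see which escape, then titrate MutS and try top-ups every five cycles, tracking yield because fewer doublings also mean fewer mutations. A mismatch-binding mutant, with the conserved phenylalanine changed to alanine, would test the mechanism. Finally, I'd drop the manganese and sequence more deeply to see whether the benefit carries over to normal PCR.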